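One extra matching base can leave a primer badly seated in tilapia lake virus polymerase. It still works weakly until the nucleotide CTP is supplied, whereupon the product disappears, probably because CTP wins the active site.

Likewise, a yeast DNA polymerase nearly stops making background product when enough of the mismatch sensor Msh2-Msh6 is added, possibly because both need the same clamp protein. Each readout apparently falls as demand on one resource grows.

**Exercise**

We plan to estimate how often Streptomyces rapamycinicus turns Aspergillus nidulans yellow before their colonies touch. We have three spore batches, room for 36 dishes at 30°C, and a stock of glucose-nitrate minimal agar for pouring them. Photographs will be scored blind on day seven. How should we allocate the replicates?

**Solution**

Every replicate would let recipients proliferate around a limited source, which tends to shrink each recipient's portion. The inducer is the counterpart of the site or clamp, with the fungus's own cells as rivals. Whether or not that is the whole explanation, dense mycelium barely colours, so replication would just repeat an underestimate.

Change the plates before allocating them. Keep the fungus sparse on agar with no added carbon or nitrogen, and reserve the minimal agar for its 15 mm well. Feed the bacterium from a second well containing M79 medium. Pilot several separations and keep one where colour precedes contact. Then give each spore batch nine paired plates and three fungus-only controls.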